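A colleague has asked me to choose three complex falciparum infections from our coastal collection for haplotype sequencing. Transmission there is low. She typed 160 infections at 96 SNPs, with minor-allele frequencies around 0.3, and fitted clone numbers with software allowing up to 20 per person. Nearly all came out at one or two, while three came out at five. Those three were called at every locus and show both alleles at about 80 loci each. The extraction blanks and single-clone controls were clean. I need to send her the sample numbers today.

Most people would simply take the three highest estimates, and I should consider whether anything speaks against that.

With THE REAL McCOIL's categorical method, a generous maxCOI at low transmission can give very high estimates to samples that really contain one clone. The warning sign is a high estimate with few or no heterozygous calls, often alongside many missing or minor-allele calls. In that situation I would refit with a cap supported by independent local genotyping.

These three samples, however, are heterozygous at about 80 of 96 loci, or 83%. A single haploid clone cannot produce that pattern, and the controls give me no reason to doubt the calls. For m unrelated clones at allele frequency p, expected heterozygosity is 1 − p^m − (1 − p)^m. With p = 0.3 and m = 5, that is also about 83%. The high estimates have direct support in the genotypes.

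The ordinary reading is right, and these are complex infections. Choosing them requires no refit or tighter cap. I will send her those three sample numbers.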